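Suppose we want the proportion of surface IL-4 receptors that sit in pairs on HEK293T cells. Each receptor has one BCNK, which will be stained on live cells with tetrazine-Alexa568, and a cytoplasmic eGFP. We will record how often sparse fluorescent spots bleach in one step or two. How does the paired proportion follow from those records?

Let p be the proportion of receptors in pairs and f the probability of carrying dye. With independent labeling, a visible receptor has a visible partner with probability q = pf. From one-step and two-step spot counts, q = 2n₂/(n₁ + 2n₂), so p = q/f.

Setting f to one can badly underestimate pairing. For one site in this system, labeling becomes over tenfold slower after 1-2 minutes, and f is about 0.2 following five minutes on ice at 1.6 µM. Even wholly paired receptors would then look mostly single. Additional dye, time or heat gives diminishing returns, and additional dye can hurt cells. Results conflict among labs, so determine your own f.

Among N receptors, D = fN carry dye and G = 0.8N have fluorescent eGFP. Hence f = 0.8D/G. Obtain D and G by dividing membrane count rates by molecular brightness, measured by fluorescence correlation spectroscopy at matching settings with BCNK-reacted dye. This route reproduces well, although a direct comparison with calculated yields is lacking.

Follow f at 2, 5 and 30 minutes against BCNK-free background, and verify that saturating, fully labeled 1:1 ligand reads 100% on receptor without BCNK. Then report q/f, using f for your site, staining time and ligand state.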